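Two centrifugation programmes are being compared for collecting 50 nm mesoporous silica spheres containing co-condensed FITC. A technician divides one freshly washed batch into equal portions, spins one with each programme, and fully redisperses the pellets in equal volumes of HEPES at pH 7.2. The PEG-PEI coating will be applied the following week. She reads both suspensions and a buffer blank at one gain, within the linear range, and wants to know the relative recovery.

Each signal follows F = B + kc, where B is the blank, c is silica concentration and k is brightness per unit concentration. Hence c₁/c₂ = (k₂/k₁)(F₁ − B)/(F₂ − B).

If only one portion carried PEG-PEI, its k could be many times smaller, calling for alkaline dissolution and separate standards. Here, both portions are still uncoated and share a batch and buffer, so k₁ = k₂.

Brightness cancels, leaving c₁/c₂ = (F₁ − B)/(F₂ − B). Since starting amounts and final volumes match, she can report this ordinary ratio directly as the relative recovery.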